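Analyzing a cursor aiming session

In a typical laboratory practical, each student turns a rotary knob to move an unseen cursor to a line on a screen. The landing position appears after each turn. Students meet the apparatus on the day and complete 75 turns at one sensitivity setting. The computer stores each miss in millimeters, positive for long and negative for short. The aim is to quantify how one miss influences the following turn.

A quick fit to all 75 turns would label students who initially misjudged the knob as weak correctors. While they learn its sensitivity, one large miss follows another in the same direction, and these points control the slope.

The rate should therefore come from settled performance. Form every window that ends at turn 75 and contains at least ten turns. For each, obtain a bisquare robust mean and its standard error, SE. For n turns, the 95% interval has width 2·t(0.975, n−1)·SE. The window with the least width is that student's steady state. Fit e[t+1] − e[t] = b0 + b1·e[t] robustly to its misses, and state −b1 with its interval and the turns included.

Always graph the selection, which should be level and close to zero. Because the rule has been tested chiefly by simulation, repeat the fit from a slightly later turn, and be wary of very short windows. The result is not a literal fraction corrected, as shuffled misses also give about one. Blocks with catch-trial perturbations require a different analysis.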